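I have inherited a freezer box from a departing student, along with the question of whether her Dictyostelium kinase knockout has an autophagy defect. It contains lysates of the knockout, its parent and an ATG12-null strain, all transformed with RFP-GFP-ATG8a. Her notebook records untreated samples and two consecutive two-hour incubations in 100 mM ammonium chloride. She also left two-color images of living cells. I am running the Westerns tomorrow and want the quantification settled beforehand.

Above all, I must measure the band near 54 kDa as the candidate cleavage product. Under these conditions the two fluorescent proteins can remain attached after ATG8a is gone, and free GFP may never show up. Relying on 27 kDa could make the parent look as inactive as the null.

That means leaving the membrane uncut across 20–100 kDa and checking predicted masses against her construct. I'll probe for GFP, RFP and ATG8a. The full reporter, about 70 kDa, should bind all three antibodies, and the product only the first two.

My score will be the product's anti-GFP signal divided by product plus full reporter, each minus background. It only compares lanes treated alike. Her linkers might change the cleavage, so I'll confirm that the score drops without ATG12, and I'll include free GFP in the product total if it appears and drops too.

Some product in the null won't worry me, because those cells still make a few autolysosomes. In her images, red-only / (red-only + yellow) puncta should agree in direction, though perhaps not in magnitude.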